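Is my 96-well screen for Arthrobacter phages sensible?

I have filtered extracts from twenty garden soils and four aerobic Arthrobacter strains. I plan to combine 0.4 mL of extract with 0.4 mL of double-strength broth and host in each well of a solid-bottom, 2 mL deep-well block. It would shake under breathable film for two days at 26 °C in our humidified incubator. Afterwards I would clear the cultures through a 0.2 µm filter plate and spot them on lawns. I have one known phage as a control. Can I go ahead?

Yes, and keep the breathable film.

Venting causes trouble in a similar-looking arrangement, where the culture wells have membrane floors and sit on the sample throughout incubation. Liquid can then be lost by evaporation, drainage into the reservoir or both, and phage recovery suffers, especially from soft agar. Such wells should be closed with adhesive PCR film. Your block has a solid bottom, so nothing can drain, and a deep 0.8 mL culture in humid air should lose little to evaporation. You are running ordinary small liquid enrichments, for which breathable film is a normal choice.

1. Map out the eighty combinations of soil and strain. Use spare wells for each host alone, sterile medium, and the known phage with its host.
2. Combine the extract and double-strength broth as planned, with CaCl2 at a final concentration of 1 mM. Substitute sterile buffer for extract in the controls.
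3. Add a small inoculum of actively growing cells, changing tips so that phages are not carried between wells.
4. Make sure the top of the block is dry, then apply the breathable film.
5. Shake for two days at 26 °C, at a speed that mixes the cultures without splashing the film.
6. Spin the block to settle droplets and cells, and peel the film back slowly.
7. Transfer about 200 µL of each supernatant to the filter plate, with its underdrain in place. Centrifuge over a collection plate for 10 minutes at 2,000 × g.
8. Spot neat and diluted filtrates onto lawns of the corresponding strains, and incubate until the lawns have grown.
9. Pick isolated plaques and replate them to confirm that they propagate.

The known phage should amplify, the host-only filtrates should leave lawns intact, and the sterile medium should stay clear. If so, you can read a blank spot in the usual way, as no phage detected for that soil and strain under these conditions.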